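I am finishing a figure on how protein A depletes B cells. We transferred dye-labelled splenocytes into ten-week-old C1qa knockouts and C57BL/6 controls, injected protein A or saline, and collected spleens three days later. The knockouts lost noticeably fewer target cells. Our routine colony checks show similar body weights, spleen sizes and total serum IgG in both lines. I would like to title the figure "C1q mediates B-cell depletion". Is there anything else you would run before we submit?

Your serum assay measured total IgG, which leaves its composition unknown. Protein A must first form complexes with the recipient's IgG, and the same quantity can support full depletion or almost none depending on subclass. Mice that have always lacked C1q may have a different mixture. That alone could produce your figure, so repeat the comparison after supplying both lines with the same antibody.

Set up each line with protein A or saline, with and without supplementation, making eight groups. The four supplemented groups matter most if litters are small. Take blood beforehand and measure subclasses alongside the total.

Inject 1 mg of human polyclonal IgG intraperitoneally into every supplemented animal, including those assigned to saline, using a single lot. Please do not substitute a monoclonal, since challenge can then be fatal. Wait 24 hours and transfer labelled splenocytes from one pool, preferably with target and non-target B cells that you can gate separately. Give protein A or saline four hours afterwards. Keep your 72-hour harvest, when deletion is complete, and verify serum IgG then.

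Score each treated mouse as 1 − (its target recovery / mean saline recovery), using saline mice of the same line and IgG condition. Put a confidence interval on the difference between lines. Also compare the saline groups to make sure the supplement itself causes no loss.

If the knockouts catch up, your title becomes "C1q is not required when suitable IgG is available", although only antibody measurements could show that their own pool was abnormal. If they still lag, your proposed title gains support. Cross-check with C3 knockouts and with acute complement depletion in wild-types, which avoids developmental differences.

The evidence behind this regimen is limited, and extra IgG might conceal a small C1q contribution. You can look for one with a submaximal dose of protein A.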